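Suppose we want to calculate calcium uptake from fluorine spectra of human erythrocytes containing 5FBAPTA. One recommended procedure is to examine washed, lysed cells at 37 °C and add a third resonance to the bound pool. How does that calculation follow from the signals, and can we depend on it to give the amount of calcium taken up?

In a fully relaxed spectrum, area is proportional to the amount of chelator contributing. Each complex holds one calcium ion. With only free chelator F at 0 ppm and complex B near 5.9 ppm, chelated calcium would therefore be T × B/(F + B), where T is total chelator.

Calcium entry also produces a broad resonance P near 7.3 ppm, visible at 37 °C but not at 20 °C. In warm lysates P is about B/2, so ignoring it discards P/(B + P), roughly a third of the calcium-dependent signal.

If P also represents one calcium per chelator, the expression becomes T × (B + P)/(F + B + P). Its growth as F falls makes that premise sensible, but including more signal does not prove that the answer lies closer to the real calcium content.

Use the expression as a stated convention. Wash samples and controls in calcium-free saline, freeze and thaw them, and record fully relaxed at 37 °C. Obtain T from a known spike of the chelator's potassium salt, and calculate with all three areas.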